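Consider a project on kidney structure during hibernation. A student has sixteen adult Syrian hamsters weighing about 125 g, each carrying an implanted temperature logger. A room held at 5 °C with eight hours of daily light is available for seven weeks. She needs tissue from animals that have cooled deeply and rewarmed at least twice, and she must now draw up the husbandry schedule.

The usual approach combines cold, short days and abundant food, but onset then takes about three months. Syrian hamsters are facultative hibernators, and scarcity is a powerful trigger.

With explicit approval for restriction in the cold, house them singly on normal feeding through day 20, always with water. Keep weights at 115–135 g, since animals above 140 g often hibernate poorly. Remove hoards, leaving nests, and give 10 g of food on day 21, 5 g on day 22, and 3 g daily thereafter. Expect torpor around day 31. Preserve all three weeks of acclimation, because the brown fat needed for rewarming probably develops slowly.

Record core temperature at least every 90 minutes, and count only bouts ending in spontaneous arousal. Failed arousal can kill, so set weight-loss and bout-length limits for rewarming and refeeding. Watch torpid animals breathe for five minutes daily, calling a veterinarian immediately if breathing is undetectable.

The schedule comes from one laboratory and leaves unclear whether the food is chow or sunflower seeds. Pilot one, checking weight, onset and arousals.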